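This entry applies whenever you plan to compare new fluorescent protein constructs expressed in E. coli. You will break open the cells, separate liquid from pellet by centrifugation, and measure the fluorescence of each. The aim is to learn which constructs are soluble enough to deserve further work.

Most people reach for the sonicator, but bench experience is that it can make bright, largely insoluble proteins appear soluble.

1. Extract with B-PER detergent, without sonicating, because this gives a workable provisional screen.
2. Spin, match the fraction volumes, and divide supernatant fluorescence by supernatant plus pellet fluorescence, because brightness alone does not establish solubility.
3. Before ranking, lyse halves of a few cultures each way and compare, because results vary between laboratories.
4. Advance finalists only after size-exclusion chromatography, because extracted protein can still be aggregated.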